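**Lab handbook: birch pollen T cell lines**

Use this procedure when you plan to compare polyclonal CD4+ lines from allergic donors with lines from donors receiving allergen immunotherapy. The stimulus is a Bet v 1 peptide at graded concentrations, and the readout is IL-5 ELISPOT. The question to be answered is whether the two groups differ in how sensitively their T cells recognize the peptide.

Most people would fit one sigmoid per line and stop at the EC50s. That can leave a difference unseen. With HIV Gag293, controllers' CD4+ lines keep making IFN-γ at much lower doses than treated patients' lines although the EC50s are alike, most likely because a small share of their cells have high avidity.

1. Prepare a series from 4 µM to roughly 10 pM, lengthening it if any line is positive in the last well. You need to see where each response ends.
2. Give every line several medium-only wells, and check that their counts are similar between groups. Unequal backgrounds would mean unequal standards for a positive.
3. Record both EC50 and the smallest dose yielding at least twice background. The first describes the bulk of the response, and the second describes its low-dose tail.
4. Subtract background, then convert each line's counts to percentages of its own highest response. Never skip this, because strong responders stay positive at smaller doses, and that alone can resemble higher avidity.
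5. Overlay the percentage curves for every line in each group, so that one striking donor does not decide the matter.

Is this certain to uncover something that EC50 misses? No. The smallest positive dose distinguishes controllers from treated patients for Gag293, but not for Gag263, Gag161 or CMV peptides. Whether it will help with an allergen and IL-5 is something your own overlay has to show.

Run the full series anyway. If the groups remain apart at low doses after step 4, put the tail in your report next to EC50. If they merge, base the avidity comparison on EC50 and list response magnitude on its own.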